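A marker is only known to be exclusive among the cells that someone has checked. Elsewhere it may select additional populations, whose effects get reported under the wrong name.

Users who ablate microglia through CX3CR1 also lose macrophages in the sensory ganglia. Both promote pain, so testing immediately risks exaggerating the role of microglia. Waiting until the third day lets the ganglion cells return while spinal microglia remain depleted.

Users of OX40-Cre intend to edit T cells, but edit the epidermis as well, and can mistake the source of skin disease. Transplanting marrow into hosts without Cre separates the two contributions, because the skin stays unedited.

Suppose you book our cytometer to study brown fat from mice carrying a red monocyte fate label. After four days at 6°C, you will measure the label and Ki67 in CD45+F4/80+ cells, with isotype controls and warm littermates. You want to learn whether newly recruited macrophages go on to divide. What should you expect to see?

Your F4/80 antibody, like those genetic drivers, reaches beyond its intended target. We would expect more red, Ki67+ cells in the cold, with clean isotype controls, because the staining is real. That would look persuasively like macrophages arriving and then multiplying. Unlike in the two examples, neither timing nor ancestry offers an established way out: no clean time window is known, and monocytes produce both of the cell types involved.

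Many of those cycling cells are probably monocyte-derived dendritic cells, which express F4/80 and expand in cold brown fat. Single-cell transcripts locate proliferation mainly in dendritic cells, though this awaits confirmation by flow. Please gate out eosinophils and monocytes, take CD64+MerTK+ cells as macrophages, and identify dendritic cells in the remainder by CD11c and MHCII, adding CD11b and CD209a. Back-gate the Ki67+ events to establish what they are, and only then read their fate label.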